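Can a growing culture have a falling optical density? In dark liquor from processed wood, it can. The bacteria lighten the liquid, probably by breaking down some components, and lost colour outweighs added cloudiness. A sterile blank misses the change entirely.

Now take spores, boiled to release dipicolinic acid for an ultraviolet reading. A mutant that has hardly any can look normal, thanks to other absorbing material that a buffer blank lacks. Each assay goes wrong because the sample brings an optical contribution which its reference doesn't have.

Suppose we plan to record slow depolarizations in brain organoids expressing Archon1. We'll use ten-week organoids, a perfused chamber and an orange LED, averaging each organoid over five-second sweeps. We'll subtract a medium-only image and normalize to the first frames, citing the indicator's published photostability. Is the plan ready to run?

Look at the reference: an empty medium standing in for a lump of living material. It can't account for that material's light, still less for changes in it. The organoid's native glow matches the spores' extra absorbance, and if it fades, it also matches the lightening liquor. Slow depolarizations would then look small or vanish.

For organoids this is a suspicion. But lamp-lit Archon1 brain slices lose several percent in three seconds, possibly through fading autofluorescence, so stability in laser-lit single cells is no guarantee for wide-field tissue. Before starting, record five-second sweeps from labeled organoids with activity silenced, and from unlabeled ones, at identical settings. These should reveal the drift and the background's share. If there's a decline, subtract a matched quiet trace, divide by resting fluorescence, and confirm that another quiet sweep comes out flat.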